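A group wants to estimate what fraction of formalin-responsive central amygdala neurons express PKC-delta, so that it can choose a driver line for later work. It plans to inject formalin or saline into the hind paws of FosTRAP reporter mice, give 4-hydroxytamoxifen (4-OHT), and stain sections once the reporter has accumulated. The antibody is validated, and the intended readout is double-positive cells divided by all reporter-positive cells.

The usual choice is to give 4-OHT at peak Fos, about one hour, but this can also capture neurons activated by handling and puncture.

At delay t, write the labeled count as N(t) = B + H(t) + F(t), for background, procedure-driven and additional formalin-driven cells. If their marker-positive fractions are b, h and f, the measured fraction is (bB + hH + fF)/N. It approaches f only when F dominates. Saline estimates B + H, but cannot reveal which individual cells belong to F.

Timing separates the terms. H decays as procedure-induced CreER clears, remaining appreciable at two hours and becoming small by five. F persists because formalin causes sustained activity. Therefore, dose about five hours after injection, even if N is smaller.

That interval has only preliminary support. To verify it, estimate B with 4-OHT alone, and run saline and formalin at two and five hours. Choose the delay where saline minus baseline approaches zero while formalin minus saline remains large. The resulting fraction still includes background and may underrepresent neurons active only during acute pain.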